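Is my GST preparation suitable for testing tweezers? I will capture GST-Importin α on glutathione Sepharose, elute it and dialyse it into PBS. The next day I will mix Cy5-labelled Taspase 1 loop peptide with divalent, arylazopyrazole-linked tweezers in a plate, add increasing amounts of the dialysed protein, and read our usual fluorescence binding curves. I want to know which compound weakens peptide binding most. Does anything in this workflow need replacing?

Your preparation is suitable. Trouble arises when these tweezers share a tube with glutathione Sepharose, as in a GST pull-down. Most stick to the resin, so such experiments need a clean bait-free bead control before they can be read. You elute the protein before any tweezer is added, so the compounds never meet the resin. You need neither a bead control nor a different purification.

Run the plate as a normal anisotropy experiment.

1. Measure the concentration of the dialysed protein, and dilute the labelled loop to 50 nM in PBS at 25 °C.
2. Collect a reference titration that reaches saturation, with solvent and free-dye controls. This gives the uninhibited KD. Include the routine GST-only check for binding to the tag.
3. Set each compound to E with 520 nm light or Z with 365 nm light, and incubate it at 20 µM with fresh peptide for the same time in every series. Your order of addition is right, as bench experience is that tweezers fail to displace a tight complex formed beforehand.
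4. Add protein from a stock that also holds 50 nM peptide and 20 µM compound, so neither is diluted. Save total intensity along with anisotropy, because tweezers quench the label and a dimmer well does not by itself mean competition.
5. Use the fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), where S = F + x + KD. F and x are total peptide and total protein, while r0 and rmax are the anisotropies of free and fully bound peptide.
6. Express each apparent KD as a multiple of the reference. Look at plateaus and confidence intervals as well as R², and report compounds you cannot separate as tied.

Keep your workflow as planned, and take the largest reproducible shift into the usual resin-free confirmation with full-length Taspase 1, which may be harder to block than its loop.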